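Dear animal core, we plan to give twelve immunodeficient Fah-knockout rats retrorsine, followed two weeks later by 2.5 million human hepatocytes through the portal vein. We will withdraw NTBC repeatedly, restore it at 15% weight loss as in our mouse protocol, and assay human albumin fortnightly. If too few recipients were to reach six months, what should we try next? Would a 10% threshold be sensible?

Dear colleagues, either threshold uses a visible change to time a hidden one, with the relationship established in different animals. An indicator moved to a new setting keeps reporting on its old timetable. Cell biologists meet this with a fluorescent reporter that marks the start of DNA replication in cycling cells. After starvation it rises before detectable synthesis, possibly because of replication stress.

Your indicator errs the other way. Without NTBC's protection, rats survive about ten days, against four to eight weeks for mice, and their weight does not dependably reflect liver injury. That is probably why rescue comes late. Even at 10%, expect to lose most recipients, and you might wrongly blame the cells.

I would use fixed dates from the outset. Beginning a week before transplantation, alternate seven days at 0.2 mg/L NTBC with four at 5 mg/L. The low dose alone is still lethal if continued, and nine-day phases kill about half the animals, so confirm the timing in a few untransplanted rats from your colony. Rescue early for weight loss or illness, but never postpone a bottle change because a rat looks well.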